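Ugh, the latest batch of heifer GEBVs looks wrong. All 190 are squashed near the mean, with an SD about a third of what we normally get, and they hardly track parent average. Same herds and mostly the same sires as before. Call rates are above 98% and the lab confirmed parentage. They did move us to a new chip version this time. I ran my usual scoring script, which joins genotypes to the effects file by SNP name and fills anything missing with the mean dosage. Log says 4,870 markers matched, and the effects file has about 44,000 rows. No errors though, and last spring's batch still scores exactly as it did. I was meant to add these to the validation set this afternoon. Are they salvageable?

Yes, almost certainly, and without regenotyping. Only 11% of your markers matched, so the script gave every heifer the same mean dosage at the other 89%. That should leave about a third of the usual SD (the square root of 0.11), just as you see.

Most likely the new chip names its SNPs differently. Compare a few unmatched names for changed prefixes, suffixes or case, then get the lab's manifest and join by chromosome and position on the same assembly, since UMD3.1 and ARS-UCD1.2 coordinates differ. Check the strand and counted allele too. Plotting allele frequencies against last spring's will show most flips on the opposite diagonal.

If matching by position still leaves more than a few percent missing, the chip content really differs. Ask the lab for genotypes imputed to your old marker set, or use Beagle or FImpute with earlier batches as the reference.

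Keep the heifers out of the validation set until rescoring restores the usual SD and correlation with parent average. Renaming could be done this afternoon, while imputation may take a few days. Withdraw any scores already sent out, and make the script stop whenever fewer than about 95% of markers match.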